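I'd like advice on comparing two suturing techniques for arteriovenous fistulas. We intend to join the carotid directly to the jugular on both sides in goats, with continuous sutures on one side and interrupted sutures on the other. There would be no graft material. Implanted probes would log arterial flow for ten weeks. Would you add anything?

Add checks on the veins and the goat, because arterial flow can't tell you how the brain is doing. Some goats with carotid-to-jugular grafts on both sides need euthanasia within about a month, with both jugulars narrowed and the brain swollen. Not every lab finds the same, and it is an open question for fistulas. If yours behave similarly, you could lose animals early.

Agree on neurological stopping criteria with your vet. Starting with your first goats, scan both jugulars by Doppler before surgery and weekly. Watch daily for head swelling, dullness, head pressing, stumbling, blindness or seizures. Any sign, or narrowing of both veins, calls for the vet at once. Examine the brain, veins and junctions after early deaths, and keep those fistulas in your results.

Should this happen, first try one fistula per remaining goat, randomizing technique and side and sparing the other jugular. Keep monitoring, since that isn't a proven remedy. If health and drainage stay good well beyond four weeks, continue with monitored pairs.

The scientist wrote back, "What actually makes the brain swell? Could we skip this if our veins stay open?"

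The expert replied, "Obstructed drainage from the head is the likely cause, but two shunts might instead harm the brain by diverting arterial blood. Your fistulas could do either, so the plan is the same, and open veins wouldn't rule out the second. Do both the weekly scans and the daily observations."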